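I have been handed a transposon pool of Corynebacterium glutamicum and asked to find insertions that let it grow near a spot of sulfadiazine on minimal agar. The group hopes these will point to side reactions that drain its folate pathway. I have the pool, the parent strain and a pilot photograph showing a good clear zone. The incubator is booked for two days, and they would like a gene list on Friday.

First I must extend that booking to at least a week. Sulfadiazine is a sulfonamide, and in E. coli, mutants resistant to this class can grow so slowly inside the zone that the usual 48-hour reading misses them. A finished lawn will only tell me about cells exposed to little drug.

I don't know the delay in this species, so I will count colonies daily beside parent-only plates and score when the excess over those controls levels off. If Friday's zones are empty, I will report "too early to tell" and keep incubating.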